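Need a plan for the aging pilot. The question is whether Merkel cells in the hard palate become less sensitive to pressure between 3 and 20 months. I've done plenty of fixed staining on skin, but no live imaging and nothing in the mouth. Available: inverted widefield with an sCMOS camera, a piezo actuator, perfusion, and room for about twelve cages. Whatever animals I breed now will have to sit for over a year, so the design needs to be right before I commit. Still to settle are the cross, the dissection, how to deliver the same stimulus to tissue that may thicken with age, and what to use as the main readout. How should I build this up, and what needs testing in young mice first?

I would use VGLUT3-Cre crossed to a Cre-dependent GCaMP6f/tdTomato reporter such as Salsa6f, but validate it in young palate before aging anything. Atoh1-CreERT2, the usual skin driver, can label mostly non-Merkel cells in the mouth. These also respond to pressure, so you could spend a year measuring the wrong cells. VGLUT3-Cre also labels some sensory neurons, so analyze single round cell bodies about 10 µm wide. The red channel helps you find cells and spot movement, but check for bleed into green.

Dissect the palatal mucosa off the bone, loosen it in dispase (start at 2 mg/mL for 1 to 1.5 hours at room temperature), and peel the epithelium. Use the flat region behind the rugae. Mount it basal side up in perfused HEPES saline with 2 mM calcium, and indent cells directly with a fire-polished 2 to 3 µm probe in 0.5 to 1 µm steps from contact. This largely bypasses thickening. If you want sensitivity through the tissue instead, mount it basal side down under 1.5 to 2% low-melting agarose, press with a flat, force-calibrated probe and measure thickness. That needs several hundred micrometers of piezo travel.

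Use the displacement giving a half-maximal calcium response as the main readout, imaging at about 20 Hz. Also record the fraction responding among cells that pass a final high-potassium test, and count Merkel cells separately, since cell loss could masquerade as reduced sensitivity.

Test these first, in order:

- Stain for GFP with K8 or K20, avoiding taste buds, which share those keratins. Nearly all labeled cells should be positive and contact nerves, and most Merkel cells should be labeled. Labeling varies with the cross, so any driver that passes is usable. Repeat at 20 months, checking cell health after lifelong GCaMP expression.
- Check that you can resolve cells through the sheet on your inverted scope, and try a few retired breeders because older tissue may peel and image differently. If it fails, use dissociated cells.
- Show that responses are graded, repeatable and lost without extracellular calcium, while the red signal stays steady.
- Estimate variation across five or six mice, since the mouse is your unit of replication. Allow for only a minority of cells responding.

Then age about 30 mice of both sexes in eight cages, allowing for losses and adjusting to the pilot variance. Stagger births, and breed the young group 17 months later so you can interleave ages, blinded.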